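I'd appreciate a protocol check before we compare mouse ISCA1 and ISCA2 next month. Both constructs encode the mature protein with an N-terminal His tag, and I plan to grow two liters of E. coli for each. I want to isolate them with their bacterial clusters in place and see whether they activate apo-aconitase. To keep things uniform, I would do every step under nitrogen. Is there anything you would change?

Keep ISCA2 under nitrogen, but plan on making ISCA1 in air. Your ISCA1 construct can drop out of solution during an oxygen-free purification. Prepared aerobically, it carries close to one [2Fe–2S] cluster per dimer and can activate aconitase.

1. Grow extra ISCA1 culture. Its solubility is variable even in air, and you may recover roughly eightfold less than for ISCA2. Overnight induction at 20 °C with 0.5 mM IPTG is a workable starting point.

2. On the first run, send half the ISCA1 pellet through the procedure under nitrogen. Match buffers, temperature and duration closely, because if handling differences drive the precipitation, an unmatched comparison would wrongly blame the atmosphere.

3. Sonicate in 50 mM Tris-HCl pH 8 containing 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Clear the lysate at 4 °C and apply it to Ni-NTA equilibrated in the same buffer lacking DTT and PMSF. Elute with 200 mM imidazole.

4. Check for absorption at 320 and 420 nm and slightly less than one iron and one sulfide per monomer. Groups have reached different results on ISCA1 loading and transfer, so rely on your own measurements of each.

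5. Judge the halves by their spectra first, as oxygen can remodel a cluster without stripping it. Prefer nitrogen if they differ, and the greater recovery of soluble, loaded protein if they agree. If the aerobic half is all you have, corroborate its cluster type, for example with whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.

6. Put the uniformity you want into the assay, whose atmosphere need not match the purification. Aconitase takes a [4Fe–4S] cluster, so include a reductant such as DTT, and run both donors under nitrogen at equal cluster concentrations beside a no-donor control.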